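Can a band be in the right place and still be the wrong protein? In some cells, DNA damage brings up a band just the size expected for a cleaved tail of focal adhesion kinase. It is really FRNK, a protein with its own promoter, and appears even in cells with no full-length kinase to cleave.

A band can also be only partly right. In brain extracts, amyloid precursor protein runs so close to its slightly shorter, secreted form that an antibody binding both reports their sum. In each case, matching migration conceals a different molecule.

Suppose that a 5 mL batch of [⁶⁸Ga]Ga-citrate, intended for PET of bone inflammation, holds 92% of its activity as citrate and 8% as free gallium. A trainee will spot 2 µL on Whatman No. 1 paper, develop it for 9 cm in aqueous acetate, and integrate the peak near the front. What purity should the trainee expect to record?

Location is again the only evidence of identity, so the expected compound gets the credit for everything that stops there.

| Role | Kinase blot | Brain blot | Paper strip |
|---|---|---|---|
| Expected species | Cleaved tail | Secreted form | Gallium citrate |
| Mistaken for it | FRNK | Full-length form | Fast-running free gallium |
| Overestimate | Cleavage | Secretion | Purity |

The last column depends on a particular fact: in aqueous acetate on paper, free gallium can run partly at Rf 0.2 and partly with citrate at 0.95. The reading may therefore exceed 92%, by an amount that can't be predicted. If half the impurity moved, it would be 96%, a false pass.

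To obtain a trustworthy figure, change to iTLC-SG silica strips, where the expected positions are 0.1 for free gallium and 0.9 for citrate. Make the buffer from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Because laboratories do not all agree, verify that plain eluate puts no activity beyond Rf 0.5. Then integrate the batch on either side of that line, and test for colloid with a second iTLC-SG strip in acid-citrate-dextrose, which moves both soluble forms off the origin.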